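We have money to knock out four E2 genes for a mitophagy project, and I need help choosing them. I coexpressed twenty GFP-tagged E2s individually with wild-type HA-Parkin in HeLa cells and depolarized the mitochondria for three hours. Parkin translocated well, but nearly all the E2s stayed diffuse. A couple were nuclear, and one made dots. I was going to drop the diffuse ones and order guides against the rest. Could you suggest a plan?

Repeat the panel with self-associating tags on both partners before ordering guides. An E2 contacts Parkin briefly, so a true partner fused to GFP can remain diffuse. Multivalent binding holds those contacts long enough to form foci.

1. Build Ash-Parkin C431A. The mutation blocks ubiquitin transfer. It would ordinarily also impair recruitment, because Parkin deposits the ubiquitin that becomes its docking sites, but oligomeric Ash lets it accumulate on existing phospho-ubiquitin. Even dimeric GST has this effect.
2. Verify the bait in your cells, which need intact PINK1 and no endogenous Parkin. Compare wild type and C431A with both Ash and HA. Expect poor recruitment of HA-C431A, clear recruitment of Ash-C431A, and loss of that rescue with A320R. Include vehicle and score over 100 cells in each of three experiments. A Phos-tag gel can confirm phosphorylation.
3. Fuse each E2 to tetrameric Azami-Green and coexpress it with the bait. Keep its catalytic cysteine, since loaded ubiquitin stabilizes binding. Remove transmembrane anchors, which can distort organelles in these fusions.
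4. Image before and after depolarization with a mitochondrial marker. Your nuclear and dotted patterns may already be present at baseline.
5. For each cell, divide green intensity overlapping the marker by total green intensity. Rank the E2s by the increase after treatment.
6. Run Azami-Green alone and binding-defective UBE2L3 F63R. Neither should be recruited.
7. Purify the hits and verify that they load ubiquitin. Then test ubiquitination of isolated damaged mitochondria with active Parkin across tenfold enzyme dilutions. Some E2s bind well but support little ubiquitination.

Spend your four knockouts on E2s that both bind and support activity at low concentration. The imaging approach rests on overexpression in one cell line and does not establish normal kinetics or mitophagy, so the knockouts must still show whether these partners matter.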